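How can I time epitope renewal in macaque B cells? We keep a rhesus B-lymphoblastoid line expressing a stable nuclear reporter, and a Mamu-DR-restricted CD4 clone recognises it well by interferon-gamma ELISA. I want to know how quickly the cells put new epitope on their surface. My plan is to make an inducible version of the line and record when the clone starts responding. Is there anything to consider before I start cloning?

Use your existing line, because induction can add days while the reporter accumulates. Class II epitopes can be removed from living cells by prolonged cold acid treatment. Give PBS-washed cells 20 minutes on ice in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, then neutralise with medium, wash and reculture. Fix aliquots immediately and over several days, and compare their recognition with unstripped cells after subtracting background. The evidence comes from a few human epitopes, so first verify near-complete loss of recognition, survival and restored stimulation with added peptide.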